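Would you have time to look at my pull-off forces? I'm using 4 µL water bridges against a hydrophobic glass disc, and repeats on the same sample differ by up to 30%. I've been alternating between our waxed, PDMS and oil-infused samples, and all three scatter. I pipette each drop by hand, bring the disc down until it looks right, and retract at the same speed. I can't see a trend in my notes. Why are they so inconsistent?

My best bet is bringing the disc down until it looks right. Because all three surfaces scatter, the cause is probably in the shared procedure. How far you squeeze the drop sets the wetted area, and contact angle hysteresis makes the bridge remember that during retraction, even if only the glass disc pins it. Find zero gap by gently touching the dry surfaces together, then always compress to the same gap, say 0.5 mm, and wait ten seconds before retracting. Re-zero for each sample, since thicknesses differ, and use a spare patch on the infused one.

Next I'd suspect the disc. Alternating samples can transfer oil, uncured PDMS or wax onto it, changing its wetting and the water's surface tension. Oil spreads over the drop, so this needs no direct contact. It needn't make the disc slippery, either: silicone oil may only partly wet hydrophobic glass, forming a tiny ridge that pins the contact line more strongly. Use one disc per surface type, or clean it with a solvent that removes your oil and spares the coating. Zeroing also dirties it, so clean it afterwards.

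Drop volume and placement come third. Hand pipetting and evaporation can shift the volume by several percent, which is unlikely to explain 30% alone, but a drop reaching the disc edge can. Pre-wet the tip, centre the drop, check that the plates are parallel and keep the delay before measuring constant.

To separate these, run ten fresh drops on fresh spots of the waxed sample with a clean disc and a fixed gap. If the spread falls to around 5 to 10%, deliberately vary the gap to see how much it matters. Then run the infused sample and return to wax without cleaning. A shift indicates carryover. To check for oil pinning, grow and shrink a drop on the disc before and after an infused run, and see whether the angle range widens.

If the scatter persists, film from the side and compare contact diameters at peak force. Jerky contact lines suggest patchy surfaces, so try a freshly coated disc. If the bridges look identical but the forces differ, check the sensor with a 10 mg weight, which should read 98 µN.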